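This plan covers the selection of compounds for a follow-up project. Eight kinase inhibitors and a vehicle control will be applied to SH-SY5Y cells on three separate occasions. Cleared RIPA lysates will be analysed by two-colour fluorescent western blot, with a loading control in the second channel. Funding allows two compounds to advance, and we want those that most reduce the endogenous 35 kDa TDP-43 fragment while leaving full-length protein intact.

The ranking depends on having a measurable fragment in vehicle lanes. Choosing an antibody for its clear full-length band does not ensure this, and could make every compound look inactive. In these cells, for example, 24 hours of CHIR99021 cuts the 35 kDa band by more than half without clearly changing full-length protein.

Abcam ab57105 will be our first candidate, because it detects a faint fragment band in such lysates, which Proteintech 10782-2-AP does not do reliably. Support for this is limited and qualitative, and findings differ among laboratories, so we will verify it before screening.

1. We will run two identical sets of vehicle, CHIR99021-treated and TDP-43 knockdown lysates on a 4–12% gel and wet-transfer them to PVDF.

2. One set will receive ab57105 at 1:1,000 overnight at 4°C, then a near-infrared anti-mouse secondary. The other will receive 10782-2-AP and its matching secondary.

3. On overexposed views, we will seek a 35 kDa band that declines with knockdown and is bright enough in vehicle to stay measurable after the reductions we hope to rank. The decline supports the band's identity but cannot prove it, as knockdown also inhibits GSK3 in this line.

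4. If just one antibody meets these conditions, it will be used throughout. If both do, we will pick either and keep to it.

5. In the screen, we will measure each band where it is unsaturated in the raw data, remove local background and check for 43 kDa signal intruding on the fragment.

6. We will calculate fragment/loading control, fragment/full-length and full-length/loading control, each relative to vehicle on the same blot.

If neither antibody passes, we will list the fragment as undetected, not absent, and call no compound inactive on that basis. Otherwise, we will advance the two compounds that most consistently and strongly lower both fragment ratios while preserving full-length protein.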